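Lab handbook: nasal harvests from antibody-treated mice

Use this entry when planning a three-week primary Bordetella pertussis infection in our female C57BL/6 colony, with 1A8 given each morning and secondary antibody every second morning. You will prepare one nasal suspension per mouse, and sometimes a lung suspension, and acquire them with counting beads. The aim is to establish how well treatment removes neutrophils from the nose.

1. Plan to count two subsets. This schedule keeps nasal Siglec-F+ neutrophils low, but its effect on Siglec-F− neutrophils is less consistent, for reasons that remain unclear. A combined count can look satisfactory while one subset lingers. Other labs' results vary, so check the pattern in your own experiment.

2. Write down a depletion threshold for each subset before dosing, so that the data cannot influence your standard.

3. Book harvests for days 7, 14 and 21. Include infected mice given isotype plus the same secondary each time, because control counts change during infection.

4. Give 1.5 µg PE-conjugated anti-CD45 in 200 µl PBS intravenously, 10 minutes before euthanasia. This marks blood cells. It matters most for lung, where only about half of Siglec-F− neutrophils are tissue-resident.

5. Stain surface markers, including Siglec-F. Never put Siglec-F in the dump channel, or you will discard one of the populations you need.

6. Fix, permeabilise and stain Ly6G. Injected 1A8 occupies the surface epitope, so surface staining can make surviving cells seem absent. This is a usable protocol, with no demonstrated advantage over alternative ways around masking.

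7. Select CD11b+ Ly6G+ cells that lack PE, and separate them by Siglec-F. Record percentages and bead-derived counts for each tissue and day, as a percentage can rise merely because other cells were lost.

8. Work out each subset's percentage depletion as 100 × (1 − mean count in treated mice / mean count in that day's controls). Attach a confidence interval to show its precision.

9. Compare the intervals with your thresholds, marking any that straddle one as inconclusive. If one subset misses, do not rule out its role or assign an effect to the other alone. If both miss, troubleshoot first. If both pass at every harvest, record both as depleted.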